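How much, dear student, can a signal's position tell you?

In magnetic resonance spectra of brain, one peak is routinely assigned to myo-inositol. In mouse lumbar spinal cord, it probably comes mostly from glycine, which resonates at almost the same frequency, so habit overstates myo-inositol.

Likewise, DNA damage gives some cells a small blot band resembling a cleaved piece of focal adhesion kinase. It is actually a separately made protein, identical to the kinase's tail. Both signals get named for their expected occupant.

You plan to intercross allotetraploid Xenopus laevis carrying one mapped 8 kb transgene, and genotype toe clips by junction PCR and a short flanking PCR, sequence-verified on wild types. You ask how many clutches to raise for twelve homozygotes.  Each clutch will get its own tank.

Your count also trusts position: any flanking band of the right length becomes "intact allele". Your glycine could be the homeolog, the other subgenome's copy. In polyploid plants, primers that read cleanly on wild types can amplify it once both true targets are interrupted. I suspect frogs allow this too, so you could raise endless clutches while scoring homozygotes as hemizygotes.

Expect one homozygote in four, but start with one clutch. Sequence the flanking band from the two-band animals themselves. Homeolog-specific bases indicate a probable homozygote, and primers needing more 3' mismatches to that copy. If the bands are on target and a dozen carriers include no homozygote, suspect an abnormal insertion and try another line.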